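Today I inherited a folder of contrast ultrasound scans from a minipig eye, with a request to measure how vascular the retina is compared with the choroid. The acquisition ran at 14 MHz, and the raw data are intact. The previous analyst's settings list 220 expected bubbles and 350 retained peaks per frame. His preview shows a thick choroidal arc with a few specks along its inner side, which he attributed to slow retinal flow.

Slow flow is possible, but I want to see whether frames are hitting 350. If they are, the spare 130 places mean little. Bright clutter and noise could be using them, along with the places I need for retinal bubbles. That explanation is not firmly established, so I will test it by lifting the restriction and touching nothing else. If the specks join into vessels while the vitreous shows only scatter, the retina was lost in processing.

Lifting it will also let false bubbles in, so I still won't have a trustworthy ratio. For that I need to correct motion, remove tissue by singular value filtering, and subtract the vitreous intensity standard deviation before looking for peaks. Then I can localize each flow direction without a quota and accept tracks that last 10 consecutive frames or more.

I will calculate the ratio only with two distinct layers and almost no vitreous tracks. Should the retina stay missing, I will call it unreconstructed and turn to slow-flow filter losses, the plane, sensitivity and actual perfusion.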